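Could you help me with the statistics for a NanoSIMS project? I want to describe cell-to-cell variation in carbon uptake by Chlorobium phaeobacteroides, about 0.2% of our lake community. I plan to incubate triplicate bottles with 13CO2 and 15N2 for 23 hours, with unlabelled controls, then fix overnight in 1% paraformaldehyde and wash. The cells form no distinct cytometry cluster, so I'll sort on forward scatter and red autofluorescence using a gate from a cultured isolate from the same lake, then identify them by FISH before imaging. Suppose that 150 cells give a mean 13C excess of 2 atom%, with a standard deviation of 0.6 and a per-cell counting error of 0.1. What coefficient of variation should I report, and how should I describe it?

Your measurement responds to all the carbon sputtered from each cell's area, including fixative, FISH reagents and any exposed filter. Uniform dilution scales the mean excess and its standard deviation together, leaving the coefficient of variation unchanged. Uneven dilution of roughly 10% would only take an observed 30% down to about 28%. If the cells were identical, counting noise alone would give about 5%.

The gate also deserves thought, because FISH rejects other species but cannot recover missed cells. Excluding a completely inactive tenth of the population would conceal a true value near 46%. However, that requires the excluded cells to differ sharply in uptake. Your isolate comes from the same lake, and pigment persists in temporarily inactive cells, so I would expect a reasonably generous gate to retain them. The lack of a distinct cluster is unsurprising at 0.2% abundance. Comparing FISH-positive cell sizes before and after sorting would help support extrapolation to the whole population.

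Report about 30%. The corrected standard deviation is √(0.6² − 0.1²) = 0.59, giving 29.6%, with counting error contributing under 3% of the variance. Describe it as "cell-to-cell variation in 13C excess after 23 hours among 150 flow-sorted, FISH-identified C. phaeobacteroides cells", and state how the gate was set.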